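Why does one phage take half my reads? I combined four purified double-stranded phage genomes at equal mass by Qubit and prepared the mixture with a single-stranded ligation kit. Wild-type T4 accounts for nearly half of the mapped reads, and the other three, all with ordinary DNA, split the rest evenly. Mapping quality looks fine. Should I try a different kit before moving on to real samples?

Best answer: Keep the kit, since your tube was probably half T4 already. Qubit appears to read its glucosylated, hydroxymethylated DNA about three times too low, making your mixture 3:1:1:1 and its expected share 3/6. Single-stranded ligation captures this DNA well enough that a minority member commonly doubles or triples its nominal share. Switching to multiple displacement amplification would nearly erase it. Dye interference is an inference, so test your stocks: remove RNA and free nucleotides, then divide absorbance concentration by Qubit concentration. If T4's ratio is around triple the others', repool by absorbance.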